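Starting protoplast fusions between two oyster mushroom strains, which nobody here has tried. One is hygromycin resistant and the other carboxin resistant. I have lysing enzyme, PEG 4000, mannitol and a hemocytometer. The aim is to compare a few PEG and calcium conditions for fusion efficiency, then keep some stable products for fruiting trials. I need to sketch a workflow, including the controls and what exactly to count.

I'd fuse, allow recovery without drugs, then select on both, scoring confirmed double resistant colonies per viable protoplast. First check the parents for clamps. Compatible monokaryons can mate on the plate and mimic fusion, and if you only want their hybrid, ordinary pairing is easier.

1. Find doses that kill the sensitive parent's protoplasts but spare the resistant one on regeneration medium. Start around 100 µg/mL hygromycin and 2 to 5 µg/mL carboxin.
2. Digest three to five day old liquid grown mycelium in 15 to 20 mg/mL enzyme in 0.6 M mannitol, pH 5.5 to 6, for two to three hours at 28 °C. Old mycelium is a common cause of low yields.
3. Filter through Miracloth, spin at 1,000 g for ten minutes, wash twice in mannitol and count.
4. Pellet 5 million protoplasts of each parent together and resuspend gently in 1 mL of PEG solution buffered to pH 7.5. Compare 25 and 40% PEG with 10 and 50 mM calcium chloride for 20 minutes at room temperature, then dilute gradually with mannitol and wash.
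5. Plate dilutions on malt, yeast extract and glucose agar with 0.6 M sucrose at 25 °C. After 48 hours, overlay with both drugs, either drug or neither. Count over one to three weeks.

For controls, use each parent alone with PEG to detect escapes, the mixture without PEG, and parents treated separately then mixed at plating to measure hyphal mating. Also plate protoplasts lysed in water, which reveals surviving hyphal fragments.

For each condition, subtract the mating background from the double resistant count and divide by the single drug count of the less viable parent, correcting for dilution. Report survival and total yield too, since harsh PEG can flatter that ratio. Repeat with three independent preparations. These counts include only fusion products that grow out, which suits your aim of keeping some. If you need the fusion rate itself, label the parents with different fluorescent dyes and count single protoplasts carrying both.

Purify candidates by hyphal tipping, passage five times without drugs, and retest both resistances, since intermingled parents can pass initially. Store stable isolates with clamps, then fruit them alongside the parents, with containment if either is transgenic.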